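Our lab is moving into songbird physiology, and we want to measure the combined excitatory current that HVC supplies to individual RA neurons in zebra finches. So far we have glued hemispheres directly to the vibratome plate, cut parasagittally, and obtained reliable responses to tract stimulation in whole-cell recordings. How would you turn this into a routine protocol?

Put a platform sloping at about 26° on the vibratome plate, and mount each hemisphere on its cut medial surface with the dorsal side toward the bottom. Although HVC and RA are similarly lateral, their connecting axons need not stay in one parasagittal section. A flat cut can respond reliably while missing part of the current you want to total.

The benefit has been described by just one laboratory, without numbers, so confirm it in your first birds by mounting one half each way. Let maximal evoked current decide: an increase without a change in single-fiber size points to more intact axons. If you see no gain, recheck which way the tissue slopes and vary the angle a little. Then keep the geometry fixed.

For routine recordings, take the 300 µm slice with the most incoming fibers and over 600 µm of RA across it. Hold cells at −70 mV, block fast inhibition, and stimulate roughly 1 mm dorsal to RA. Use the amplitude that tripling the stimulus cannot increase, recognizing that some inputs will still be missing.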